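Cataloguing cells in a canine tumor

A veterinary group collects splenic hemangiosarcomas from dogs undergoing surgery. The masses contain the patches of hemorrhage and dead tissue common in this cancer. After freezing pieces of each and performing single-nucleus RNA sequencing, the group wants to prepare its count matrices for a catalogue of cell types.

Most analysts would begin by deleting nuclei with over 5% mitochondrial counts. Here that could erase much of the cancer, because tissue dying inside the animal can give high percentages despite sound RNA. Set the limit near 50% instead, then cluster and examine mitochondria-rich groups for lineage markers and copy number changes. Retain identifiable populations when tissue evidence, such as cleaved caspase-3 in neighboring sections, supports death before surgery. Discard low-complexity groups with no identity. This limit is borrowed from sparse human evidence, so compare catalogues made with and without those nuclei.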